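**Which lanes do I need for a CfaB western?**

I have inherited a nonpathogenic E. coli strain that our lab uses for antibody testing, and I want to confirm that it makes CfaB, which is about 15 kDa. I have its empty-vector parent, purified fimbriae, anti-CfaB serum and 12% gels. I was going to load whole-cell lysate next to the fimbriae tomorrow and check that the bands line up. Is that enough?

Mix some purified fimbriae into parent lysate and make that your position reference tomorrow. CfaB can run consistently higher in lysate than when purified, so your plan could reject a good strain. Spike before adding sample buffer, matching growth conditions, cell equivalents and approximate band intensity. Load pure fimbriae, spiked parent, test lysate and unspiked parent side by side. Accept a band that lines up with the spiked lane and is absent from the unspiked parent. The shift's size is poorly established, so judge it from your first two lanes over repeat runs.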